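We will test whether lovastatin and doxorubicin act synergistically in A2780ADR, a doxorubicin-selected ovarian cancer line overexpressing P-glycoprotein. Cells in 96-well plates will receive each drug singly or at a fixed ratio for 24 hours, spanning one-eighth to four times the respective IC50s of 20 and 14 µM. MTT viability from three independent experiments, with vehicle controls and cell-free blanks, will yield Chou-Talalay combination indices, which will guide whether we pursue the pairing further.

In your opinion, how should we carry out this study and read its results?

Your pairing has a plausible basis, since lovastatin can inhibit P-glycoprotein and also promote apoptosis through mevalonate depletion. One question is whether synergy would be peculiar to this selected line, which will have acquired changes besides the pump. That could limit how far the finding extends, but it would not make the interaction in A2780ADR false. For deciding whether to continue, a resistant line with abundant P-glycoprotein is a sensible first test.

Doxorubicin's colour could also inflate MTT readings at high doses, where little formazan remains. It absorbs much less at 570 nm than near its 480 nm peak, so removing the medium before solubilisation and using concentration-matched blanks should leave an error too small to shift the mid-range indices much. The short exposure will miss some delayed killing, but it applies equally to all arms and is reasonable if your IC50s were measured at 24 hours.

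I would run the study as planned. Use six twofold steps, covering 2.5 to 80 µM lovastatin and 1.75 to 56 µM doxorubicin, singly and at the 10:7 ratio, with matched solvent and subconfluent cells. Use the same form of lovastatin that gave your IC50 and record it, because the lactone inhibits P-glycoprotein more strongly than the open acid. Fit median-effect curves within each experiment, avoid points near zero or complete inhibition, and calculate indices at 50% and 75% effect, adding 90% only if your data reach it.

Read indices consistently below about 0.9 as synergy, 0.9 to 1.1 as additivity and higher values as antagonism. Synergy is the likelier outcome, and reproducible values around 0.7 or lower would justify pursuing the pairing. The next steps would be parental A2780, another P-glycoprotein-rich line and doxorubicin accumulation measurements, along with lower doses, since these concentrations exceed usual clinical exposure.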